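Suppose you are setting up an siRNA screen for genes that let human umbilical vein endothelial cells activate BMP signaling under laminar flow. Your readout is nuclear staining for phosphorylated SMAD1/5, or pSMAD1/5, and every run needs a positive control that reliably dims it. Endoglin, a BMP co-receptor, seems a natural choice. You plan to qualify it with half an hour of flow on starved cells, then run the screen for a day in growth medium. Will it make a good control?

Each staining value you collect comes from a knockdown acting in one medium for one length of time, and with Endoglin those choices change the answer. Give the cells 30 minutes of flow in 0.2% serum, and knockdown dims the signal. Do the same in 20% serum, and you detect no effect. Keep that flow going for 24 hours, and knockdown makes pSMAD1/5 markedly higher. Your control would pass its audition and then move the wrong way in the screen.

So, above all, run your pilot in full medium, meaning 20% fetal calf serum plus 50 µg/mL endothelial cell growth supplement. Confirm the depletion, and fix Endoglin and scrambled-control slides at both 30 minutes and 24 hours. If the long run is at 30 dyn/cm², climb to that over 2.5 hours first. Keep static slides of both groups for the same 24 hours, because you may call the rise flow-dependent only if shear makes it bigger. Nobody has settled whether longer depletion alone would do it.

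Next, give both groups two more 30-minute conditions, 0.2% serum alone and 0.2% serum with about 1 ng/mL BMP9. Why add ligand? Multiply the usual 0.5–15 ng/mL of BMP9 in serum by your serum fraction. You get 1–30 pg/mL in starvation medium and 100–3,000 pg/mL in full medium, while the receptor ALK1 responds half-maximally near 50 pg/mL. Endoglin might matter only when ligand is scarce, but that's a hypothesis, and your bottle may be atypical.

If BMP9 removes the early deficit, control its dose from then on. If only 20% serum removes it, stay with full medium. Only a deficit in all three media shows an acute requirement regardless of medium.

For your day-long screen, then, don't count on Endoglin. Choose a control that lowers the signal in full medium at 24 hours.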